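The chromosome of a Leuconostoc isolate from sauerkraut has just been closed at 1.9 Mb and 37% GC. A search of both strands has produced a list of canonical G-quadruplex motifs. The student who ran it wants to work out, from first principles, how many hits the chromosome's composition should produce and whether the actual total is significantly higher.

The customary calculation shuffles the entire chromosome, which wrongly assumes that guanine is evenly available along it.

To see the consequence, take a toy model in which twelve required guanines make motif probability proportional to the twelfth power of guanine frequency. Put half the DNA at 1.25 times the average frequency and half at 0.75 times. Relative to uniform DNA, the yield is (1.25^12 + 0.75^12)/2, or about seven. Unevenness alone thus mimics sevenfold enrichment. This power law is too crude for real expectations, but it shows that the randomization must retain G-rich regions.

Those regions often span a kilobase or more. It follows that we should permute within separate 1-kb segments, conserving dinucleotides, and splice them back in place. Scan both strands of 1,000 such chromosomes. With k totals at or above the observed one, p = (k + 1)/1,001, and their overall mean is the expectation.

The argument fixes no exact width, so also examine 200-bp segments, where a motif's own guanines may mask an excess.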